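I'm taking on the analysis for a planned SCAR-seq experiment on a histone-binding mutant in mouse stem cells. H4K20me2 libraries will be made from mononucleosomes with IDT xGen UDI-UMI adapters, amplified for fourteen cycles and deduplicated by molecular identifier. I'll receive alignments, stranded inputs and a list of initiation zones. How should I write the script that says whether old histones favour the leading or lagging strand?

Fourteen cycles might raise fears about PCR duplicates, but deduplication takes care of those.

I'm more interested in the handover from bench to computer. My files will call things forward and reverse, but the preparation decides what those words stand for. When an analyst guesses such a mapping wrongly, the arithmetic runs without complaint and returns the right amount in the wrong direction.

My natural guess would be that read 1 is the nascent strand. With this adapter product it's reportedly the complement, so forward nascent fragments would land in my reverse count, and I'd blame the mutation for a defect on the wrong side of the fork. The claim traces to the manufacturer and comes without a mechanism.

I'll keep F and R as plain read 1 counts per million in 1 kb windows, smooth them and subtract input. The only sign change will be in the formula, (R − F)/(R + F), which is the usual score times −1. Before bench work begins, I'll ask for an MCM2-2A H4K20me2 library made with the same adapters. My script should return its established leading bias, with a trough left of initiation zones and a peak to the right. If the two are transposed, I'll change the sign for every library.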